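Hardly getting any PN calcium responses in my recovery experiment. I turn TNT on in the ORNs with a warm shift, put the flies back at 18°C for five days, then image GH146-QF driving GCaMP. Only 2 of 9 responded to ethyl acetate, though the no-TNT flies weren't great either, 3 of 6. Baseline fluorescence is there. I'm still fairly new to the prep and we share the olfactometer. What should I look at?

Sort out the prep and odor delivery first. Nearly every healthy control should respond to ethyl acetate, so with 3 of 6 you can't yet interpret 2 of 9. I'd work through these in order, using no-TNT flies for the first three.

1. The antennae may be wet or their nerves damaged. Keep them dry and free of glue, and check both nerves after opening the head. Use fresh, oxygenated saline with about 1.5 to 2 mM calcium.

2. The odor may not be arriving. When a fly fails, puff fresh 1% ethyl acetate in paraffin oil from a Pasteur pipette. A response points to the olfactometer, so check the valves, connections and outlet flow. Keep your own odor vials and recheck the settings every session.

3. The brain may be unhealthy, since baseline fluorescence doesn't prove that it can respond. Finish failed preps with high-potassium saline, around 50 to 100 mM. A large signal points back to the antennae, nerves or delivery. No signal calls for a faster dissection, less laser power or a check of the acquisition settings.

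4. The TNT flies may not have recovered. The toxin has to clear and synaptobrevin has to be replaced, which may take more than five days at 18°C. TNT can also make ORN axons degenerate, especially in young adults or with long, hot shifts, so label them with a non-GFP membrane marker and look for beading or debris. If they're intact, compare zero, five and ten days of recovery. If they're fragmented, waiting is unlikely to help, so try aging fresh adults about eight days at 17°C, then shifting to 27.5°C for four days or less. Check that this milder dose spares the axons and still blocks responses before recovery.

Restart the comparison once about nine in ten controls respond. Interleave genotypes with matched ages and temperature histories, and include TNT flies kept at 18°C to catch leaky expression. If responses still don't return, shibire-ts reverses much more readily, particularly if a block of hours would answer your question.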